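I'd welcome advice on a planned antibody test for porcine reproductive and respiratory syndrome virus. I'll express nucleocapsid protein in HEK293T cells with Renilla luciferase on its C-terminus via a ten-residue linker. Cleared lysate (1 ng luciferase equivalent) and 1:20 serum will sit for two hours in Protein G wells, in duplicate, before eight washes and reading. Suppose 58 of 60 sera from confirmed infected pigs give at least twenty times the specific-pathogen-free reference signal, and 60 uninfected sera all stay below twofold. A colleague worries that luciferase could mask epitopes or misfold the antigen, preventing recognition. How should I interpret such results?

Those results would mean that the fusion antigen is well recognised and that the test separates infected from uninfected pigs clearly. Sensitivity in this panel would be about 97% (95% confidence interval roughly 88–100%), and specificity would be 100% (roughly 94–100%).

Your colleague's concern is reasonable before testing, but these data would answer it. Protein G captures IgG, and luciferase survives eight washes in quantity only if that IgG has bound the fusion protein. If masking or misfolding prevented recognition, infected sera would sit near background, whereas 58 of 60 give at least twenty times the reference. The quiet uninfected sera show that this is not general stickiness or binding to luciferase itself. Pigs also make antibodies against several nucleocapsid epitopes, so the test would tolerate one being hidden near the tag.

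Two misses are unremarkable in serology and could reflect sampling before IgG had risen. I would keep the construct and set a provisional cutoff in the gap between twofold and twentyfold, for example at fivefold.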